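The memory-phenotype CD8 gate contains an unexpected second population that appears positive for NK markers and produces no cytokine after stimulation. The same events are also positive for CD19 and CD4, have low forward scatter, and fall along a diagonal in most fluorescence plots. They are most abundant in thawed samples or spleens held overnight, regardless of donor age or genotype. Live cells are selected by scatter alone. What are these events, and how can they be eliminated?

These are almost certainly dead or dying cells. They bind antibodies nonspecifically and autofluoresce, which explains the incompatible lineage markers and the diagonals. Low forward scatter, absent cytokine and enrichment after thawing or storage all fit, and scatter alone cannot exclude them.

Add a fixable amine-reactive viability dye after stimulation and before surface staining and fixation. Start at about 1:1,000 for 15 to 20 minutes in the dark, in protein-free PBS because serum consumes the dye. Wash, block Fc receptors, then stain. For compensation, mix live cells with cells heated at 65°C for five to ten minutes. Gate singlets, dye-negative cells and then CD3+ CD8+ cells, excluding CD19 and CD4. Keep NK markers out of the dump channel if possible, since some real memory-phenotype CD8s express them.

To confirm, stain one fresh and one thawed sample, where the population should be dye-bright. Any remaining live events with high pulse width are probably doublets.

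Process spleens the same day where possible, and thaw quickly into warm medium containing DNase I at about 50 micrograms per ml. Below roughly 70% viability, consider magnetic dead cell removal before stimulation. Existing files can be largely rescued by excluding CD19+ CD4+ events and tightening the scatter gate. Recalculate cytokine frequencies afterward, because dead cells will have diluted them.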